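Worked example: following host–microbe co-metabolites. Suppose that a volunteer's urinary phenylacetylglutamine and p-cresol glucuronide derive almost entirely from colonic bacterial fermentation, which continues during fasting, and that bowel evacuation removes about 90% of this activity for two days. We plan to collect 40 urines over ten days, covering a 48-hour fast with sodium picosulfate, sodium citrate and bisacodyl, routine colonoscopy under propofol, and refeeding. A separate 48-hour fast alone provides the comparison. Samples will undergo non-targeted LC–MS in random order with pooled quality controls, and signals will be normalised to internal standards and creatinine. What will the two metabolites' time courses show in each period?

Bacteria supply phenylacetate and p-cresol, which the host conjugates and excretes within hours, so urinary output follows colonic production with a short lag. Because fermentation continues without food, fasting alone leaves that supply running, whereas evacuation cuts it by about 90%.

Could creatinine normalisation distort the comparison? Fasting can shift creatinine excretion modestly, but both periods share the fast, and a change of a few tens of percent at most cannot create or conceal a tenfold fall.

During the fast alone, both metabolites should therefore remain near baseline, with ordinary fluctuation and perhaps some modest drift. With bowel preparation, both should fall steeply over roughly the first day after evacuation, approach a tenth of baseline as the material already absorbed is cleared, and stay low around colonoscopy. They should then climb back towards baseline over the following days, as refeeding and bacterial regrowth restore fermentation. The deep, reversible trough will appear only in the evacuation period.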